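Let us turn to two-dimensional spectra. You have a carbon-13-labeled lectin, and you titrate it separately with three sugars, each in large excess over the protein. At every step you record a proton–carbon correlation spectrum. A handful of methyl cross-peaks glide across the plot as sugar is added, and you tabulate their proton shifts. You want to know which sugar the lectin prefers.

Choose just one methyl, and you may have chosen your winner by accident. Fit them individually first, using Δδ = Δδmax·L/(Kd + L) for sugar concentration L. Peaks that hardly move or never bend toward a plateau often supply the extreme values, so don't average. Fit a single Kd per sugar across the methyls, an established practice for proteins, and show their scatter. Should large, saturating shifts contradict each other, report them separately. Now withhold each methyl in turn. Trust only a preference that survives, and verify it by another technique if much depends on it.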